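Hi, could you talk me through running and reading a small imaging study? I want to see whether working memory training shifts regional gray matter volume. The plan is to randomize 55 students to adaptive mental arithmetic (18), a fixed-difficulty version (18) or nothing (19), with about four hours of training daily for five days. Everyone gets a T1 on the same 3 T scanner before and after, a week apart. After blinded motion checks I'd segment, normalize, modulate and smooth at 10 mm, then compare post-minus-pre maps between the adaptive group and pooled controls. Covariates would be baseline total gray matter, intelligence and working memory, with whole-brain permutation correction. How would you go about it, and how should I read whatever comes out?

Let's start with what we measure. Segmentation turns T1 contrast into estimated gray matter, so blood volume, tissue water and motion can shift it as well as cellular growth. Randomization balances most incidental variation, but fatigue after twenty hours of practice could follow group. We'd scan at matched times, after a normal night's sleep and at least a day after training.

Now suppose training does nothing. Could chance baseline differences regress into an apparent effect? They could locally, but we haven't selected anyone for extreme values, regional volumes are highly repeatable over a week, and permutation accounts for chance allocation. We'd expect no corrected clusters about 95% of the time, so this is no special threat.

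Pooling matters for what we call the result. About half our controls practise, so any effect shared by both training versions is roughly halved, while an effect unique to adaptation appears in full. Plotting all three arms and prespecifying adaptive versus fixed will help separate these.

We can go ahead, registering each person's scans to a midpoint template, then using the planned smoothing, covariates and two-sided corrected test. A surviving cluster supports a training-related change in MRI-estimated gray matter, in either direction, without identifying its cellular basis or permanence. Crediting adaptation itself requires the fixed-difficulty comparison. With 18 against 37, we'd reliably detect only large effects, roughly 1.5 standard deviations of change after correction, so an empty map is quite likely and would leave modest changes open.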